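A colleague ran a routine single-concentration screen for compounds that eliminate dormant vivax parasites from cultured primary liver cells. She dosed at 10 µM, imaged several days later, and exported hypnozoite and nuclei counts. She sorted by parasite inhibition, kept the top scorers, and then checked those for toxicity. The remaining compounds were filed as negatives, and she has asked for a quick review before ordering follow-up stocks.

Reopen the negatives, and send every compound that cost about a fifth or more of the host nuclei for testing at one tenth and one hundredth of the dose. Sorting on inhibition first assumes that poisoned cells lose their parasites. In practice, hypnozoites often linger in those wells, probably because clearing them takes a healthy cell. A compound that works at 1 µM and turns toxic at 5 µM could be in her discard pile. Most retests will disappoint, but she should advance any that repeatedly lower parasite counts without reducing nuclei.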